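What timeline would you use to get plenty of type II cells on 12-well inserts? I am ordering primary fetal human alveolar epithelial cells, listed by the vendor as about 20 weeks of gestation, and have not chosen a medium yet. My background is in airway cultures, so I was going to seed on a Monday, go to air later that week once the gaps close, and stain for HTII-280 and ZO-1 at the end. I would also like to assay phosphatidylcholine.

Move the airlift from that first week to the Monday two weeks after seeding. The gaps will close around day 3, but in these cultures the HTII-280+ cells accumulate after that, and they become more numerous submerged than at the air–liquid interface. Your airway habit would probably leave you with fewer of them.

Here is the whole procedure.

1. Coat the membranes with growth factor-reduced Matrigel and plate 50,000–60,000 cells/cm².

2. From start to finish, feed with alveolar epithelial cell medium plus CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. If you leave the supplements out, submerged cells go spindly in about five days.

3. Keep medium above and below the membrane for 7–14 days. Expect around a tenth of the cells to be HTII-280+ in that window. Numbers top out near day 14 and then drop, so do not stretch it further.

4. Aspirate the upper chamber and carry on feeding the lower one for another 7–14 days. When the lift is on day 14, the type II cells stay, the junctions look more developed and the cells contain more phosphatidylcholine. Some of that improvement could simply come from the longer culture.

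5. Fix some inserts for HTII-280, ZO-1 and a nuclear stain, and save others for lipid extraction. Report positive cells per area and per total nuclei.

The benefit of submersion has been shown for one vendor's cells of about that age in the medium above. If you end up with other human alveolar cells or a different recipe, first lift at least three inserts at confluence and three from the same lot on day 14, then compare counts on day 21. Take the late date if it gives clearly more, or the early one if it does at least as well with enough type II cells and an adequate barrier. If both are nearly blank, investigate your cells, medium and staining. Otherwise, plan on two weeks covered and one to two weeks in air.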